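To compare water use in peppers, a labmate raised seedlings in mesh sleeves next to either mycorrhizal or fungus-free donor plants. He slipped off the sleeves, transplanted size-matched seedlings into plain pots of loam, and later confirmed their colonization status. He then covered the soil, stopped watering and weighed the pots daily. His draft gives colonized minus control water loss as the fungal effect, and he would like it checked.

A hasty estimate can mistake restored flow for a fungal benefit when mesh separates roots from drying loam, because poor contact strands water in controls while hyphae apparently bridge the gap. That design calls for fungus-free baselines with and without mesh.

Here, however, the sleeves came off before transplanting. Both groups dried undivided soil, so no mesh lay between the water and the roots. The draft's calculation is appropriate. He should keep the difference in mean water loss and give its uncertainty, treating each pot as one replicate.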